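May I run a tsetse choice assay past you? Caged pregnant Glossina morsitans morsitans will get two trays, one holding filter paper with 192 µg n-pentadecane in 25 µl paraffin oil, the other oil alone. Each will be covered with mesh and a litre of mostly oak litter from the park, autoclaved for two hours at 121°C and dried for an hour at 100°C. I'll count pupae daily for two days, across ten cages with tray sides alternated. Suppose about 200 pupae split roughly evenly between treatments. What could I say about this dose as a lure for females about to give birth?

A choice assay depends on the odour contrast between trays, and here the pentadecane has to evaporate from the oil and rise through the litter. So could the litter supply enough of its own to hide that contrast? Leaves do carry alkanes, but mostly much longer wax chains, around 25 to 33 carbons. Pentadecane would be a trace component, and two hours of steam followed by hot drying should reduce it further. To mask your treatment, the remainder would have to rival a fresh 192 µg source, which seems very unlikely.

I'd therefore take the even split at face value. Each pupa represents one female's choice, and alternating sides balances position. With 200 pupae, the 95% interval is roughly 43–57%, somewhat wider if cages differ, so report it with cage accounted for. A slight preference could escape you, but a strong one should have shown. You can say that 192 µg in paraffin oil did not detectably attract females to larviposit, and was not a useful lure under these conditions.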